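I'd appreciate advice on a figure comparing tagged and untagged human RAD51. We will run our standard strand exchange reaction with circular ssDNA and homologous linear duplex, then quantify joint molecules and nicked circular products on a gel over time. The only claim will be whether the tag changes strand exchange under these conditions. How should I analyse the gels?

The usual approach is to compare product formation over time, and its weakness is that it cannot vouch for ATP turnover. A RAD51 variant can hydrolyse ATP slowly while exchanging strands much like wild type. An ATPase claim would require its own assay at 3 nucleotides per protomer, because an excess of long ssDNA slows wild type and can obscure a difference.

Your claim is confined to strand exchange, however, and the gel measures those products directly. Nothing in it depends on an ATPase rate, so the standard reading is sound.

Run both proteins at equal concentrations with the same substrates and buffer, and include a reaction without protein. Stop and deproteinise samples at matched times, including early points before the yield levels off. Subtract lane background and express joint molecules and nicked circles as fractions of the duplex-derived signal. Plot independent repeats with their spread, then compare both the speed of product formation and the final yield.

Proceed with your standard reaction and report the tag's effect from those curves.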